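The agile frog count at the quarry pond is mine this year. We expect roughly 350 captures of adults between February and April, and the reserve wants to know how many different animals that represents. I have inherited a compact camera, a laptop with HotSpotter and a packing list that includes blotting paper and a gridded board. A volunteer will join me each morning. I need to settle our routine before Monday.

A frog photograph is made by light bouncing off a shiny, uneven body, so it records highlights and shadows alongside pigment. Blotting and shade still leave the shadows of muscles and bumps, which HotSpotter may match as pattern. Each missed recapture would inflate my count.

Submersion suppresses most of that, so I need a rinsing bucket and an unpatterned basin of clean, frog-safe water. The grid stays behind. Loose frogs would fold or kick their legs, so my volunteer will hold each briefly under by the ankles, back up, drawing the legs gently rearwards, untwisted and slightly bent, with the bars uncovered. I will shoot squarely through still water, under an umbrella, without flash. Then I will adjust exposure and select the whole animal, always facing the same way.

If I am ever alone, I will let the frogs float freely and inspect at least ten candidates, since about a fifth of true matches may miss first place. Outdoor performance is unproven, so I will check where verified recaptures rank early on.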